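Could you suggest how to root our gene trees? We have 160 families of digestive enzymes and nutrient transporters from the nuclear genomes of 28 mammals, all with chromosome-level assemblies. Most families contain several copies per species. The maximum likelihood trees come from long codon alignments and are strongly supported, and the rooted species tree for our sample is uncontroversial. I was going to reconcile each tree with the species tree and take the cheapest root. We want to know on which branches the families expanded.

Your plan is sound. Rooting by reconciliation needs special care when genes move horizontally, as they often do in prokaryotes. There it helps to raise the transfer cost, and with many transfers or noisy trees it is better to root from branch lengths by minimal ancestor deviation. Your families are mammalian nuclear genes, for which horizontal transfer is negligible, and their trees are well supported. Ordinary duplication-loss parsimony fits them.

1. Keep one sequence per locus, so that splice isoforms are not counted as duplicates. Label each leaf with its species.
2. Choose a duplication-loss model with transfers switched off. A cost of 1 for each event is a conventional choice.
3. Try a root on every branch of the gene tree. For each candidate, map every internal node to the last common ancestor, in the species tree, of the species below it.
4. Call a node a duplication if it maps to the same species node as either of its children. Otherwise call it a speciation.
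5. Count losses along each gene branch. If its ends map k species branches apart, it implies k − 1 losses when its upper node is a speciation, and k when that node is a duplication.
6. Add the duplication and loss costs, and keep the root with the lowest total. Record all tied roots.
7. Repeat on the bootstrap trees, and flag any family whose root or duplications shift. A misplaced branch can create a false early duplication followed by several losses.
8. Assign each duplication to the species branch leading to its mapped node, and sum over families. Where roots tie, report the assignments they share and mark the rest as uncertain.

Those totals, set beside the losses on each branch, show where your families expanded.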